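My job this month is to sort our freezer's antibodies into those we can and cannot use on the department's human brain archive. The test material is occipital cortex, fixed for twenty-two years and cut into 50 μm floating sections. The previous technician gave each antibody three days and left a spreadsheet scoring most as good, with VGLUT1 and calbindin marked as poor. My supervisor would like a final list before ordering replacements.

I can't reject those two yet, since usable antibodies can look faint or superficial after one pass in old tissue. I'll cut the masking autofluorescence with ultraviolet light for 18–24 hours, then give adjacent sections one, two or three 72-hour rounds, mixing fresh primary at an ordinary 1:250 for each. That is often enough, without any retrieval or clearing. For future 100 μm work, I'll specify three primary rounds and two of secondary. There is little quantitative backing, so my own depth profiles and no-primary controls will decide what gets replaced.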